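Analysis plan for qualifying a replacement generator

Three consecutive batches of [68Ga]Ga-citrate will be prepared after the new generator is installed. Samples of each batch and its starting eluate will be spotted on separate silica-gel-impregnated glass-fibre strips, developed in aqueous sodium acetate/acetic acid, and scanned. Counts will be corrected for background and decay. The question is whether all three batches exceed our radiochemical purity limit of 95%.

Counting the fast peak as product is standard, but can overstate purity on cellulose in aqueous acetate, where some free gallium can accompany it. Our strips are iTLC-SG, which holds free gallium near Rf 0.1 while product reaches 0.9, so the standard calculation applies. We will divide scans near 0.5 and compare 100 × product counts / total strip counts with the limit. Since findings differ among laboratories, the analyst will confirm that the eluate scans show nothing in the product region. A companion strip in acid-citrate-dextrose solution A will check for colloid.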